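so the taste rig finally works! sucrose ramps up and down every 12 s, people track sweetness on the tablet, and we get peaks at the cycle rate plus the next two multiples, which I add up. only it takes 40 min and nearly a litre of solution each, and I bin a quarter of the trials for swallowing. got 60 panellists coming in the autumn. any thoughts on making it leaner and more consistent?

I'd first score the cycle rate (0.083 Hz) alone and try dropping the continuous tracking from the EEG runs. Tracking such a slow cycle can add peaks at the multiples, so your sum may partly measure hand and eye movements. The cycle rate is probably safer, but check that for taste. Before the autumn, run four or five people on sucrose with tracking, sucrose without it, and water switched against water, comparing each frequency separately. If the cycle-rate peak survives without tracking and vanishes with water, you have good evidence for a taste response and can collect ratings in a short separate run. Add a multiple only if it passes the same test, and measure it without tracking. If the peaks only appear with tracking, sort that out before booking 60 people.

Next, let your existing data set the session length. Remove any brief transients that repeat each cycle, since they can mimic a slow wave. Recompute the cycle-rate response from the first quarter, half and three quarters of each session, subtracting neighbouring-bin noise, and take the shortest version that holds up. A clear group peak is enough for comparing conditions, but for ranking panellists I'd want split-half reliability around 0.8.

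For swallowing, sit people slightly forward on a chin rest so the liquid drains into a cup, or use a dental saliva ejector if it doesn't add noise. Try runs of six cycles, followed by a cued swallow, a rinse and about 30 s of rest. Discarding the first cycle as onset leaves 60 s, which puts your peaks exactly on frequency bins. If swallows persist, remove only the affected whole cycles.

You're averaging roughly 25 mL a minute, so pilot 10 to 15 through a fixed nozzle on the front of the tongue. Twelve such runs would take about 20 minutes and 150 to 220 mL, plus rinses. Lower flow delays and smears the ramp, so mix close to the mouth and check the outlet profile with dye.

For consistency, make solutions by weight each day, keep both lines at the same temperature and total flow constant, and ask for no food or coffee for an hour or two beforehand. A practice run on water gets the worst swallowing over before you record.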